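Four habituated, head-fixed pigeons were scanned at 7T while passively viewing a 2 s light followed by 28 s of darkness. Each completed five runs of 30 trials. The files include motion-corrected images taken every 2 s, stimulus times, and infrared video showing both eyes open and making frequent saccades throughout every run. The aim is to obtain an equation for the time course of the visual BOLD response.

Suppose a bird is awake for a fraction p of trials and responds little on the others. The average is then roughly p times the waking response, plus noise. Habituated pigeons often doze between lights, lowering p, which is the reason for withholding water overnight and pairing each light with a sip. Here the video shows alert birds throughout, so p is essentially one. Ordinary averaging is right, and water would only add reward activity.

If the vascular response is approximately linear, each instant of light contributes a shifted copy of an impulse response h. Summing these gives y = s ∗ h, where s is the 2 s boxcar. A rise followed by a slower undershoot suggests

h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)],

with g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α).

To avoid selection bias, choose entopallium voxels from the first run alone. Obtain y from the others by detrending, converting each trial to percent change from its preceding 2 s, and averaging. Fit from α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, keeping the weakly determined undershoot bounded.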